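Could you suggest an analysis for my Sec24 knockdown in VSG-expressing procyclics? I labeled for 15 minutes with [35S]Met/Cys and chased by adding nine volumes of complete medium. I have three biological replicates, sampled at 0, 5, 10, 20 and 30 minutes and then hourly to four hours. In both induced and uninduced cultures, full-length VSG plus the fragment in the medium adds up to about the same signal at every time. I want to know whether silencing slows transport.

You can fit these data as they stand. The concern in some procyclic RNAi lines is that incorporation carries on for up to half an hour after dilution, concealing precursor loss and calling for cycloheximide in the chase. That would show up as growth in the combined cell and medium signal. Yours holds steady through the closely spaced early samples in both conditions, so dilution ended your pulse. Adding a translation inhibitor would only risk disturbing trafficking.

Divide each background-corrected full-length signal by its own time-zero value, keeping all the early points. Fit F(t) = exp(−kt) for each replicate and condition, and check that the curves follow the data. Convert the rates to half-times with ln(2)/k, give confidence intervals, and compare induced with uninduced rates across the three replicates.

If the knockdown half-time exceeds four hours, describe it as an imprecise extrapolation. A longer half-time would support slower transport, although the measurement combines ER exit, surface delivery and cleavage, so it cannot identify the delayed step alone.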